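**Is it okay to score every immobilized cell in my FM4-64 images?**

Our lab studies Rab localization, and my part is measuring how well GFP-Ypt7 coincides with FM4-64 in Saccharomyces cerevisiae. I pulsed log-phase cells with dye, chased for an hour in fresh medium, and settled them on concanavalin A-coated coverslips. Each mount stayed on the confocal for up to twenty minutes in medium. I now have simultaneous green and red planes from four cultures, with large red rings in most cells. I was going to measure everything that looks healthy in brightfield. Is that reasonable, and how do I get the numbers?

**Top answer**

Yes, that is reasonable.

There is a similar experiment in which brightfield selection falls short. When live Tetrahymena are held under a coverslip, particularly in polyethylene oxide, more and more of them acquire dye-filled structures that look like multivesicular phagosomes. People working with that ciliate should check the red channel and measure only cells largely free of them.

You have budding yeast, which has a cell wall and does not phagocytose. Your large rings are vacuole membranes, exactly where FM4-64 belongs after an hour's chase and where Ypt7 mainly resides. Throwing out cells for having big stained compartments would remove the very thing you want to measure.

Here is the ordinary workflow.

1. Draw cell boundaries from brightfield. Drop dead cells, blurred cells and those cut by the image edge. Decide once whether buds count with their mothers.

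2. Remove background using a cell-free area, and make sure the rings have not saturated the detector.

3. Image cells carrying each label alone at your existing settings. Blue light excites both fluorophores, so verify that each detector sees only the intended emission. Check that the colors are in register too, because a small offset matters on thin rings.

4. Build a green mask and a red mask with independent thresholds, and keep the thresholding method constant between cultures.

5. For every cell, compute red overlap = red intensity where the masks intersect ÷ red intensity throughout the red mask. Compute green overlap in the same way from the green intensities and green mask.

6. Look over several mask overlays to confirm that they trace membranes and leave out the diffuse cytosolic GFP.

7. Show the individual cells in your figure, but use the four culture averages for statistics.

Any green puncta away from the rings should stay in the calculation, since they are part of the distribution you are describing.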